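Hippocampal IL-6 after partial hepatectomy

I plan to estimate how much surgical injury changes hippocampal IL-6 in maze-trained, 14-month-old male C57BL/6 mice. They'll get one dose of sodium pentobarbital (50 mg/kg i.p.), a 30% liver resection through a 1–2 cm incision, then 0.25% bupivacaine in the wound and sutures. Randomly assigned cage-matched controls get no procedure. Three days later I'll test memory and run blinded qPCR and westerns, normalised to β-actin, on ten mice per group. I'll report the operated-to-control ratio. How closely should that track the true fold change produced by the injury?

Our ratio compares the whole operation with nothing, so let's walk through what the operated mice receive besides the injury and ask what still matters on day three.

Pentobarbital comes first. Besides sedating, it depresses breathing, lets the animal cool and irritates the peritoneum, so it could conceivably affect cytokines or memory. But we give one ordinary dose, and even with 30% of the liver gone, it should clear long before 72 hours. To turn a true 1.5-fold change into a twofold one, it would have to raise IL-6 by a third on its own, three days later. With normal warming and recovery, that is unlikely beside the effect of an abdominal wound and a regenerating liver.

Next we have the wound. Bupivacaine quiets sensory nerves and can dampen local inflammation, which might shrink the response, while sutures add some irritation. However, the block lasts hours and leaves the liver injury and its circulating signals largely intact. The sutures are a small part of the surgical wound we mean to study. Neither should shift the ratio much.

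Finally, we have the handling. Maze testing can itself nudge IL-6, and a large rise in both groups would compress the ratio. Brief testing in trained mice should add little, though, provided we keep the interval from testing to tissue collection the same.

We should therefore expect the ratio to track the injury's true day-three effect reasonably closely, with sampling and assay error probably exceeding any of these biases. With ten per group, a rough uncertainty is 20–30% for qPCR, and the western will be less quantitative because IL-6 protein is scarce. We should report mRNA and protein separately. An anaesthetic-only group would confirm the attribution, but is unlikely to change the answer.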